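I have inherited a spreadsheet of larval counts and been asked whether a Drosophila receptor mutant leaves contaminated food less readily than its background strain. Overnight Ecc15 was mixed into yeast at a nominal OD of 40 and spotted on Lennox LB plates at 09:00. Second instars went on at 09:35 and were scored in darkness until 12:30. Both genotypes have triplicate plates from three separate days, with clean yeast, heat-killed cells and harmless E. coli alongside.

Before treating any lingering as a phenotype, I need to know that the larvae had something to avoid. That becomes doubtful when overnight Ecc15 sits in yeast over plain agar or agarose. The cells apparently need fresh nutrients from below to become repellent, so even normal larvae stay put on those surfaces.

These patches spent 35 minutes on LB before the animals arrived. Half an hour on that medium is enough, so the concern does not apply, and I can analyze the counts as they stand.

For each plate and time, I will divide the number off the food by the total number of larvae. I will plot the time courses by genotype and food, average the triplicates within each day, and compare genotypes with day as a block. The three control foods will show whether the mutant has a different baseline tendency to wander. If it leaves live Ecc15 less than the background strain does, while behaving similarly on the controls, I will report reduced avoidance at this dose over this period.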